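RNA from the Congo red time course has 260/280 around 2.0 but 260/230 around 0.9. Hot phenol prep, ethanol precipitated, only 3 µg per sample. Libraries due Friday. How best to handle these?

These are very likely usable. A 260/230 of 0.9 after hot phenol and ethanol usually means carried-over acetate, EDTA or polysaccharide, sometimes a little phenol, and it looks worse in dilute samples. Check the traces: a peak shifted towards 270 nm means phenol and an overestimated yield. Residual Congo red would absorb near 500 nm.

If your kit starts with oligo(dT) selection, the washes remove most of this, and you can go ahead provided the traces peak at 260 nm. For ribosomal depletion, or if you see phenol or pink colour, clean up first. Keep half of each sample in reserve and put the rest through a small-volume silica column, with an extra wash and a dry spin, eluting in 15 µl. Expect roughly 70 to 90% recovery, ample for the 100 to 500 ng most kits need. RNA cleanup beads at 1.8 volumes work equally well and suit large batches. I'd avoid another extraction and precipitation with so little material.

Try one spare sample today, then treat all time points identically, including DNase if you haven't done it. Quantify by Qubit and check integrity on a Bioanalyzer or TapeStation. If the rRNA peaks are sharp, make the libraries even if the ratio stays lowish.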